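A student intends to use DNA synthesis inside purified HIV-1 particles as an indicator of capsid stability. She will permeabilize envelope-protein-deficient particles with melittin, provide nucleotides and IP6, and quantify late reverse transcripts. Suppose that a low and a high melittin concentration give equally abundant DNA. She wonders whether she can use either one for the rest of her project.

Question 1. Does equal yield make the doses interchangeable?

No. At less than about 2.5 µg/mL melittin, late products can form even when IP6 is omitted. A productive reaction can thus understate the capsid's need for IP6, and her supplemented tubes cannot reveal this.

Question 2. Why would a low dose weaken that need?

There are two candidate explanations, with no clear favorite: the core could be protected by membrane still surrounding it, or nucleotides could enter while the particle's packaged IP6 remains trapped.

Question 3. How should she choose?

She should compare zero with 40 µM IP6 at 1, 2.5 and 10 µg/mL melittin, reading late DNA by qPCR. She also needs a no-melittin control and a no-dNTP control, which uncovers plasmid carryover. At 50 nM capsid protein, 10 µg/mL gives efficient synthesis that suffers when IP6 is withheld, making it her first choice if low-dose dependence is weak. She should adopt a dose only when it combines strong supplemented yield with a clear drop on omission.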